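Whenever we assume that a tool reaches an entire population, the members that escape it distort our conclusions.

Switch on the death gene hid in fly neurons, and nearly all may be gone by adulthood. During development, though, much of their material lingers, possibly still signaling to neighbors, so their influence looks weaker than it is.

Or delete an NMDA receptor gene in mouse interneurons using the Htr3A-Cre driver. Many marked cells keep their receptor currents, for unknown reasons, and pooling them dilutes the effect. Both errors come from trusting coverage without measuring it where it counts.

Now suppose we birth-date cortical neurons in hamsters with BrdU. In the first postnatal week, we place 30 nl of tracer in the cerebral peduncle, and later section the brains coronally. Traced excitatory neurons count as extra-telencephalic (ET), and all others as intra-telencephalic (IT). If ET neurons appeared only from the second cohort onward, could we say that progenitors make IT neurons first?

Our intervention is the injection, and our escapers are ET neurons that take up no tracer. These do more than dilute an effect, because we credit them to the rival class. We know that in mice, small injections mainly catch neurons born on embryonic day 13.5, missing the non-callosal day 12.5 cohort. That can turn the apparent birth order around. For hamsters it remains a suspicion, but enough to withhold the claim.

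So give IT neurons their own label. Saturate the corpus callosum before its transient axons are pruned. In mice, that means two 460 nl injections of 0.5% fluorescent cholera toxin B on postnatal day 5. Pilot the hamster's age and coordinates, looking for broad upper-layer filling and almost no overlap with peduncle tracing. Then examine the opposite hemisphere, and call the earliest neurons IT only if they carry callosal tracer.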